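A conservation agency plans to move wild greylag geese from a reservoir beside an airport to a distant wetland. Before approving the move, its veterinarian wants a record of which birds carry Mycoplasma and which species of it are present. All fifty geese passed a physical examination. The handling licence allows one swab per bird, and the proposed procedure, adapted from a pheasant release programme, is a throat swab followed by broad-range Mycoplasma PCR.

The procedure was written for pheasants, but these birds are geese. Goose mycoplasmas are associated with the cloaca and reproductive tract, in healthy wild birds as well as farmed or sick ones.

A true positive requires that the bird is a carrier, that the swab collects the organism, and that the PCR detects the collected DNA. Call the carrier fraction p, the chance of collection from a carrier c, and the chance of detection after collection d. Ignoring false positives:

Expected positive fraction = p × c × d.

A better assay raises d, but the result can never exceed p × c. For a goose's throat, c is small, so most carriers go unrecorded even with a perfect PCR. The procedure follows from these terms.

1. Raise c, which matters most, by sampling the cloaca. Ease a sterile synthetic swab 1–2 cm into the vent and rotate it against the lining, collecting more than just faeces.
2. Protect d with standard storage. Use PCR-compatible medium, keep it cool, and freeze it the same day at −20 °C or below.
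3. Screen by genus-specific 16S rRNA PCR. Faecal inhibitors lower d, so include an internal amplification control.
4. Identify positives with specific PCRs, starting with M. anserisalpingitidis, the likeliest, followed by M. anseris, M. anatis and M. cloacale.
5. Sequence the 16S product of any left unidentified, since geese also carry unnamed mycoplasmas.
6. Confirm some M. anserisalpingitidis results by partial rpoB sequencing.
7. Report positives divided by birds tested for each host species and site. Detection alone shows neither disease nor transmission.

The evidence on c is thin, comes mainly from carcasses, and is weaker for greylags than for white-fronted or bean geese. If the licence can be amended, swab some birds at both sites and compare how many are positive at each site alone.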